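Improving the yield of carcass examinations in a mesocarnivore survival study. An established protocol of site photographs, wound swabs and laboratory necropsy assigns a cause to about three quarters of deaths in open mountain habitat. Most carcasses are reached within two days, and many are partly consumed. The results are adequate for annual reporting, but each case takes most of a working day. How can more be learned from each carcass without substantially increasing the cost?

The best return is probably from recording each animal's condition as well as its cause of death, since this shows whether those killed were already vulnerable. Take femur marrow for fat content, a tooth for age, and liver, when present, for later toxicology. This adds about twenty minutes, and bones and teeth usually survive scavenging. Freeze the samples and analyse them in batches.

Recover that time with a shorter necropsy for obvious cases, keeping complete skinning for all, because bruising distinguishes killing from scavenging. Link each case to capture weight, weather and any collar activity data, which cost little to add.

Where eagles occur, check the mouth before moving the head, since feathers from biting an attacker can outlast the wounds. The sign is unvalidated, so have feathers identified and report eagle matches separately as probable kills if nothing indicates another killer.

Three quarters assigned is respectable. Review the unresolved cases once, and if most reflect heavy consumption, faster mortality alerts will help more than additional laboratory tests.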